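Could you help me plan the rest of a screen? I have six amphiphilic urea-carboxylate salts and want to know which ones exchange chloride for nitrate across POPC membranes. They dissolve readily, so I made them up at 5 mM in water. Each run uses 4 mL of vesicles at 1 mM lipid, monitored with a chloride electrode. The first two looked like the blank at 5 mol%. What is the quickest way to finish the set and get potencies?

Change the stock solvent first, and put those two compounds back in the queue. Salts like yours self-associate, and some that transport chloride when added from DMSO show nothing significant from plain water. Dissolving well does not rule this out.

1. Remake all six at 5 mM in neat DMSO. Pipette each directly into the stirred vesicles, with no intermediate dilution in water or buffer.

2. Begin at 10 mol%. The volume to add is (mol%/100) × lipid concentration × suspension volume / stock concentration. For you, that is 0.10 × 1 mM × 4 mL / 5 mM, or 80 µL, giving about 2% DMSO.

3. Raise the dose by adding more of the same stock, since a stronger stock may aggregate differently. Run a DMSO blank for each volume, and stop where the solvent itself causes appreciable leakage.

4. Explore that range before rejecting anything, because such salts can need more than 15 mol% to release half the chloride. Fit blank-corrected efflux at 270 seconds against dose with the Hill equation to find the dose giving 50% efflux.

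5. Repeat representative compounds from plain water and from 95:5 water/ethanol, keeping the assay, dose and vesicle batch the same. A difference that survives blank subtraction means that delivery affects activity.

6. Examine any racemates or other mixtures separately, as they can aggregate even in DMSO. Run quantitative proton NMR at 5 mM against an internal standard, where missing signal indicates large aggregates.

7. Give the stock solvent and concentration beside every potency.

Step 5 matters because the case for DMSO rests on one compound family, and experience elsewhere is mixed. In a pH-gradient assay, 95:5 water/ethanol can work about as well as DMSO, and nobody knows why the outcomes differ. If you eventually need aqueous delivery, test that formulation too.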